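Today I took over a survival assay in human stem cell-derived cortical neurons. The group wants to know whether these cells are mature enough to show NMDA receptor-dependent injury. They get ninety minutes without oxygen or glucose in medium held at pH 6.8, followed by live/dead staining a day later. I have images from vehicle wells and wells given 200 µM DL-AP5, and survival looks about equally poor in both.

I am tempted to call the cells immature, but all I can write so far is that DL-AP5 did not protect. At this pH, its L-isomer can boost the acid-sensing channel ASIC1a while its D-isomer blocks NMDA receptors. Those actions might cancel. That has not been shown directly, and I cannot assume the slim evidence carries over to our line.

First I will look for a current on stepping from pH 7.4 to 7.0 and see whether an ASIC1a inhibitor removes it. If so, is buying pure D-AP5 enough? It may not be. Glutamate boosts the same channel, and blocker cocktails with no direct effect on it can still increase glutamate accumulation during deprivation.

I therefore need four groups: vehicle, 50 µM D-AP5, the ASIC1a inhibitor, and both drugs together. I will keep their final pH values within 0.02 units and save medium for a glutamate assay. Protection by D-AP5 alone would support NMDA receptor involvement. If it helps only on top of ASIC1a inhibition, that involvement was probably masked. Until I have that comparison, I will leave maturity undecided.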